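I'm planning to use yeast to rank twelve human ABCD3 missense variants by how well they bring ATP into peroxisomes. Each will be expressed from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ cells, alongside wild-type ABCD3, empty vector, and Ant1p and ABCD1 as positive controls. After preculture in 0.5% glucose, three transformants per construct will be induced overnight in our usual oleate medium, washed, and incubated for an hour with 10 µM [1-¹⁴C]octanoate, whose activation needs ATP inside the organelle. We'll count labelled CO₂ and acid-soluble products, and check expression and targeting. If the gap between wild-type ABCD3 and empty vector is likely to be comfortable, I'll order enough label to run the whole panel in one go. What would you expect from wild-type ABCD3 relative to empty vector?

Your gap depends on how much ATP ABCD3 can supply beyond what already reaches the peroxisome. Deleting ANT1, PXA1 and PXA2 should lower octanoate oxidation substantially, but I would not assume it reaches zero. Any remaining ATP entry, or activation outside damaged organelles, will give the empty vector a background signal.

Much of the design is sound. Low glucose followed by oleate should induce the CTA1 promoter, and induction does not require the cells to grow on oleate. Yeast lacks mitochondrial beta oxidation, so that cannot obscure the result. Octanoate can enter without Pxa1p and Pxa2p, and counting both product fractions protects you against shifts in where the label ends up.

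But what else will ABCD3 be carrying in these cells? Its usual cargo is fatty acyl-CoA, and a night in oleate will supply plenty of oleoyl-CoA, which it handles well. If ATP crosses by the same route, the two could compete, and washing would not promptly clear the fatty acid stored inside the cells. Your positive controls could miss this, because Ant1p is a dedicated nucleotide carrier and ABCD1 prefers longer chains.

I would therefore expect little or no gain over empty vector after oleate induction, even if ABCD3 can carry ATP. Competition is an inference, but the risk is large enough to hold the full order.

Grow the main cultures on ethanol instead, leaving out both oleate and Tween 80, which is an oleate ester. CTA1 should still be active once glucose is gone. Since peroxisome induction will be weaker, first buy enough label to compare your four controls in that medium. Order for the twelve variants when wild type clears empty vector by several times the scatter between transformants.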